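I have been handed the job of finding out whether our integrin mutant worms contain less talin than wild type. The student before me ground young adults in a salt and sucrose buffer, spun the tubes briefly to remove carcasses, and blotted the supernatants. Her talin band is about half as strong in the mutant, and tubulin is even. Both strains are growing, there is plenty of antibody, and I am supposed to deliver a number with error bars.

Most people would repeat her protocol three times and normalize to tubulin. That would reproduce any bias, though. Her buffer has no detergent, so even a 1,000 rpm spin can remove membranes with talin attached. If the mutant sends more talin down, its band could halve with nothing missing from the animal. I need to treat that spin as a fractionation.

My abundance number will come from uncleared samples. I will boil about 100 adults in 60 µl of SDS lysis and sample buffer and load about 25 worms' worth per lane.

Separately, I will grind matched animals equally thoroughly, save some input, and spin as she did, noting the g-force. I will resuspend each pellet to its supernatant's volume, boil both in sample buffer, and load equal volumes. The pellet and supernatant signals, P and S, should add up to the equivalent input.

Then I will calculate p = P/(P + S) in independent preparations. A higher p with an undiminished total means redistribution, while a lower total means real loss. I could find both.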